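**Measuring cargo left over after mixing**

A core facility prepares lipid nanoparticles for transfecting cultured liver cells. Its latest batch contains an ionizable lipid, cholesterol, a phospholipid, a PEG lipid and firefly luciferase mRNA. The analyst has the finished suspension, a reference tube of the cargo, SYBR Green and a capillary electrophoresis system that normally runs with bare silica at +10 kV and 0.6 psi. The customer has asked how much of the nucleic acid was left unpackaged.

Use the facility's usual conditions: bare silica, +10 kV and 0.6 psi. These settings cause trouble when the cargo is plasmid DNA, because free plasmid travels with the stained particles. Such samples need a neutral coating and reversed polarity. This batch carries mRNA, whose free form resolves from the particles under normal polarity, so there is no reason to change.

1. Condition the bare capillary with the routine NaOH and water rinses. A suitable capillary has a 50 µm bore and a length of 40 cm, with the detector at 30 cm.
2. Fill it with 25 mM Tris, pH 8.0, containing SYBR Green at 1:10,000.
3. Stain an intact aliquot by adding 10% by volume of 1:100 dye, and load it for 10 seconds at 1 psi.
4. Separate at +10 kV with 0.6 psi forward pressure, exciting at 488 nm and recording at 520 nm. If the peaks need more separation, explore voltage-to-pressure ratios of about 15–25 kV/psi.
5. Locate free mRNA by running the reference alone. Then add some to the intact suspension and check that the corresponding peak grows in proportion.
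6. Release the cargo from a second aliquot to measure the total. Ten minutes in 10–50% propanol at room temperature, before staining, is a starting point. Select a level beyond which release no longer increases.
7. Prepare mRNA standards in matrices matching the intact and disrupted aliquots. Convert each free mRNA peak area into a concentration and correct for dilution.
8. Report percent free as 100 × free concentration / total concentration.

Standards are needed because enclosed nucleic acid is partly shielded from dye, so shares of fluorescence are not shares of mass. As with any quantitative assay, establish that the sample lies within the linear range and that a known addition is recovered. Retain the traces, since normal polarity is also the better choice for comparing this batch's particle profile with later ones.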